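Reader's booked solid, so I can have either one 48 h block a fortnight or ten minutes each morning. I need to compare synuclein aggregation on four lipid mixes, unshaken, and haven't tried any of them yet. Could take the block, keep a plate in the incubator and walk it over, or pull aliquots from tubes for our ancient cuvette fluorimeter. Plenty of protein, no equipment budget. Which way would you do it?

I would keep a plate in the incubator and walk it over each morning. Untested mixes could take hours or weeks, so one 48 h block could miss the slow ones. Daily reads should give you a rough ranking and show whether the block is worth using.

- Start with 50 µM freshly gel filtered monomer and 50 µM ThT in 20 mM phosphate, pH 6.5, with 0.01% sodium azide, at 30 °C.
- Try each mix at 100, 250 and 500 µM lipid in triplicate, since the ratio strongly affects the rate. Include lipid plus dye blanks, protein without lipid and, if available, DMPS as a positive control.
- Use 100 µL per well in a black, clear bottom, nonbinding half area plate. Seal tightly, fill the outer wells with water and read from below.
- Fix the gain using a well of preformed fibrils, leaving ample headroom, and read at setup and daily for 17 to 25 days. On DMPS, slow synuclein variants can sit flat for a week or two, then brighten sharply. Your mixes may differ, so read past the first plateau and check that the ranking holds.

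Carry the plate level in an insulated box and preheat the reader if possible, because jolts can accelerate aggregation and cooling can change the lipid phase.

If a mix plateaus within two days, rerun it in the block, reading every ten minutes for initial rates. Keep the cuvette fluorimeter as a fallback, with a separate tube per time point, since repeated sampling agitates the reaction.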